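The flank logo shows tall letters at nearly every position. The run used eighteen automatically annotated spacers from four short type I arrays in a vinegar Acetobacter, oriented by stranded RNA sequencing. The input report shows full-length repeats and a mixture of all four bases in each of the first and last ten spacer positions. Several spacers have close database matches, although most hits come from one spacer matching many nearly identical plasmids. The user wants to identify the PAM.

The likely cause is redundant targets. With short arrays, a misleading logo can also arise when repeat bases are assigned to every spacer, adding mismatches and displacing the flanks. That fault leaves a shared block at one end of the spacers. These spacers vary at both ends and their repeats are complete, so keep the boundaries and proceed with routine cleanup.

Remove any hits within CRISPR arrays, and make sure mismatches were counted across the whole spacer. Take about ten bases from either side of each target on the strand matching the spacer. Collapse identical or nearly identical target regions to one representative, which is the main fix, because many copies of one plasmid make its entire flank look conserved. Then redraw both logos.

Look for a short motif immediately 5′ of the protospacers, supported by several independent spacers. If too few targets remain, search more phage and plasmid sequences or report the PAM as unresolved. Verify any candidate with an interference assay.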